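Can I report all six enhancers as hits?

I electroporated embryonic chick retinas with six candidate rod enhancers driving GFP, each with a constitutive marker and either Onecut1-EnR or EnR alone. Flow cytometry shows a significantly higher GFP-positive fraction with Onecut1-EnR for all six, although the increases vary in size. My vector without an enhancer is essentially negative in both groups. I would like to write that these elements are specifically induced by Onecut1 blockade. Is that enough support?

**Best answer:** Not yet. That fusion can boost unrelated enhancers about two- to fourfold over EnR, and an empty vector can be too silent to show it. The figure has limited support, so get your own. Repeat with a detectably active enhancer from another retinal cell type, such as bipolar cells, in the same backbone under both effectors. Neither it nor its cell type should be specifically controlled by Onecut1. Divide each candidate's fusion/EnR fold change by this enhancer's. Claim specificity only for significant increases whose ratio is clearly above 1 in two independent experiments.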